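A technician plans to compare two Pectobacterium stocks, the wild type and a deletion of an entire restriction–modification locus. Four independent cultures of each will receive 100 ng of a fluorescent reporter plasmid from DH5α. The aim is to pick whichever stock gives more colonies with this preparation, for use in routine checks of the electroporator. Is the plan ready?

The design compares a knockout with its parent by final outcome alone, which can hide one mechanism filling in for another. Indeed, losing the methyltransferase may release a nuclease that attacks methylated plasmid, making the deleted system appear weaker than it is.

That error arises only when the counts are used to judge the deleted system. The technician wants the net yield from these stocks with this DNA, and any new barrier is properly part of that yield. Identifying the responsible nuclease could not change the choice.

The plan can run as written. Compare transformants per microgram across the cultures and keep the better recipient, or either if they tie.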